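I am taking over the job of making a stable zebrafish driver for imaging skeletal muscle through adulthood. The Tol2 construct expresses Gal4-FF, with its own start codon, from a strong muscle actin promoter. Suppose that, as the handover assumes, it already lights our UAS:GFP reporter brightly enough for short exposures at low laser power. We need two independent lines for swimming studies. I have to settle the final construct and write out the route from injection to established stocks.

The most important step is to keep the construct that already supplies enough signal. I would reach for Gal4-VP16 in a new gene trap where Gal4 has no start codon and is made only as a fusion to an endogenous protein. In a Tol2 trap of that kind with 14xUAS, Gal4-FF recovers far fewer lines, probably for want of adequate reporter activation. My Gal4-FF is translated on its own, comes from a strong promoter and gives ample fluorescence. Overexpression is also the condition in which Gal4-VP16 is toxic, so swapping would add a hazard for brightness I do not need.

That leaves ordinary transgenesis.

First, I will sequence the plasmid preparation to confirm the promoter, coding region and Tol2 ends, and check the transposase mRNA on a gel.

Second, I will inject one-cell UAS:GFP embryos, starting with 25 pg each of plasmid and mRNA. Uninjected siblings will show me the clutch's normal survival and background.

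Third, at three days I will choose well-formed larvae with many green muscle fibers and raise them.

Fourth, I will outcross the adults individually to the reporter stock and look for offspring with even muscle labeling. Founder germlines are mosaic, so I will examine a good-sized clutch before discarding a fish.

Fifth, I will raise positive offspring from several founders separately and outcross until each driver segregates as a single insertion. Patterns that stray outside muscle or become patchy will be dropped.

Sixth, I will compare growth and swimming in carriers and noncarrier siblings, since those traits are our readout and any insertion or transgene could affect them.

Finally, I will keep the best two independent lines and freeze sperm from both. The construct stays as it is, with Gal4-FF, and I can book the injection rig.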